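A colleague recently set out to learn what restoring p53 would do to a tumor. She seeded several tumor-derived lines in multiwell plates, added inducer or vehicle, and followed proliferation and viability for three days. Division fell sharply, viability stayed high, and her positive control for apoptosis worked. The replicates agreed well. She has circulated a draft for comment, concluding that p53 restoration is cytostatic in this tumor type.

Data like these can arise in two ways. The cells may truly respond by arrest alone, or growth on plastic may permit arrest while masking apoptosis that would occur in the tumor. Kras-driven mouse lung tumor cells can behave in the second way. Replication cannot separate these explanations, and neither can a control drug that kills without needing p53.

Her arrest finding stands, but the claim about killing needs a 3D experiment. She should grow the lines within Matrigel for two days, then induce p53 for three, keeping monolayers and vehicle controls in step. Cells lacking the construct will reveal any inducer toxicity. She should count live and dead cells inside intact gels using calcein AM and ethidium homodimer, and stain companion gels for cleaved caspase-3. If dead / total and caspase both increase, beyond just the middles of large colonies, the conclusion becomes arrest with apoptosis, with each format identified.

Some cells die readily on plastic, and results elsewhere are inconsistent, so she must test this herself. Meanwhile, the draft should say "arrested in monolayer culture."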